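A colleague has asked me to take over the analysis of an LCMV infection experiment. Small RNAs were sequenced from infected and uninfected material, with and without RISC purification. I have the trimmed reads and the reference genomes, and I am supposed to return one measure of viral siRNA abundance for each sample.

My first instinct is to total the 21–23-nt viral reads. But LCMV 5′ ends yield abundant, apparently Dicer-independent fragments that peak at 20 nt, reach into that window and persist through RISC purification. Their signature is a non-templated 5′ G. I'll align with soft clipping, include clipped bases in length, and tally terminal reads bearing that G separately. Other terminal reads stay, since likely siRNAs cluster there. The exclusion is only a precaution, so I'll report 21–23-nt counts per million host miRNA reads both ways.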